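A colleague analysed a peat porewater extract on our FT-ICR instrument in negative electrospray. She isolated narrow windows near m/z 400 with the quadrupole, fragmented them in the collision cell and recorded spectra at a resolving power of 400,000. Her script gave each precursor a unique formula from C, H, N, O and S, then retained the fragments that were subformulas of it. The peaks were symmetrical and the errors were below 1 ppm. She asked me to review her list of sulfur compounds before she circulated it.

Go back to the unfiltered peaks and look for losses that the assigned formulas cannot supply. The script deleted every fragment able to disagree with it. Your peaks are about 1 mDa wide (m/R), so an ion containing P, Cl or F could share one with a CHOS ion without spoiling its shape.

Recalibrate on CO₂ and H₂O losses, keeping unassigned peaks. Within each window, subtract every measured product m/z from every precursor m/z, using singly charged ions. Compare the differences with a large negative-mode reference list that includes phosphorus and halogen losses. Begin at ±0.2 mDa and adjust to your standards. Then sort each precursor's matches into compatible and contradictory ones, and estimate chance matching with decoy losses and other tolerances.

Where P, Cl or F losses recur above chance, mark the entry as possibly mixed or misassigned and reassign it with those elements allowed. Support for this check comes from few samples on one instrument, so seek confirmation with longer transients or a ³⁷Cl partner at +1.9970 Da. Finding ³⁴S would support sulfur without excluding a second ion.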